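Light scattered from purified gene-delivery particles in plain buffer can indicate a diameter several times that of one particle. They have clumped, probably through surface sugars, and the instrument sizes each clump as an individual. Adding enough serum generally disperses them.

Yeast lacking a wall-cutting enzyme stay attached after dividing in rich broth. Each bunch forms one colony, so plating gives too few cells. On a nutrient-poor agar they separate, for unknown reasons, and can be counted.

Both measurements report the objects they can distinguish, which are fewer and larger than the true units.

**Exercise.**

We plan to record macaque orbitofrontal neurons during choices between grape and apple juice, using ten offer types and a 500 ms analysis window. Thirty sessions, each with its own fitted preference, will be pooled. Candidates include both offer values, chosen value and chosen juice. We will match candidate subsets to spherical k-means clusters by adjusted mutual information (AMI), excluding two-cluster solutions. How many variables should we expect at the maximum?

**Solution.** A cluster corresponds to a clump, and the variables within it to particles or cells. Nothing physically sticks here, but chosen value correlates with the offer values, placing their clusters close together. Shifting preferences broaden them, and neighbours probably merge. In addition, AMI's chance correction can penalise even a real extra variable.

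Expect about two variables, where regression supports about four. That expectation rests on limited experience with this preparation, and neither follows from the analogy nor justifies doubling other counts. Taken literally, the peak would deny that real signals are encoded.

No serum or agar will separate these clusters, so answer "how many?" separately from "which?" Fix the number from prior evidence, or add variables by regression while each explains at least another 5% of responses. Report the best AMI subset at every size, and label the peak count as conservative.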